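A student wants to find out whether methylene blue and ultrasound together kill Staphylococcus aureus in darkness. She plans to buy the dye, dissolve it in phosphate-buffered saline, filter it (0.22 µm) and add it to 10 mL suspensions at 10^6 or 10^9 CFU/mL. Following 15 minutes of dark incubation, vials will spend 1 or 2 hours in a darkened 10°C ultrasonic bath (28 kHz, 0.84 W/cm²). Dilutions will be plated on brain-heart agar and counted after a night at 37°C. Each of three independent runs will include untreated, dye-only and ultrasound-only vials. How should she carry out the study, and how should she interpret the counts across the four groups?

She should run the four-group study as planned and look for more killing with the combination than the two separate treatments predict.

She should choose a dye concentration that kills little on its own, and give the dye-free vials the same volume of saline. All vials need the same time in darkness at 10°C, with the untreated and dye-only vials shielded from sonication. She should keep immersion depth constant, rotate bath positions and monitor the temperature. Dilution and plating should be done in dim light, because illuminated methylene blue kills bacteria. Each sample should be vortexed, serially diluted and counted on plates with roughly 30 to 300 colonies.

For each density and duration, she should calculate log10 reductions against the matching untreated vial. The dye-only group measures dark toxicity, and the ultrasound-only group measures killing by sonication. If they act independently, their log reductions should add. For example, reductions of 0.2 and 0.5 logs predict 0.7 together, so a consistent 2-log reduction would support synergy, whereas about 0.7 would indicate independent effects. She can test this interaction on the log counts, using the three runs as replicates. The densities should be analysed separately, since the denser suspension has a thousandth as much dye per cell and may respond less.

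If the combination does no better than ultrasound alone, could the batch of dye be inactive? That is very unlikely. Methylene blue is a stable, defined small molecule, and the structure that gives it its colour also underlies its activity as a sensitiser. To hide an effect, most of it would have to be absent or degraded, which is hardly credible for a fresh purchase giving the expected blue solution. She can therefore read such counts as showing that the dye adds no detectable killing at that concentration under these ultrasound conditions.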